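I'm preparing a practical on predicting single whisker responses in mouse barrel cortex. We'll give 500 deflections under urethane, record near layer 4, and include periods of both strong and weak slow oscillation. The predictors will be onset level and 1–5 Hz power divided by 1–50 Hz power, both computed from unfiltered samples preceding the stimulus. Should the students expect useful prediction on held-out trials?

Many people would first ask whether filtering smears the response backward into the predictors, but you use only unfiltered prestimulus samples.

A fixed frequency band also invites a question, because a conventional measure can lose information when it leaves the conditions it was built for. This one does so in awake barrel cortex, where it understates how predictable responses are, probably because differences between waking states reach about 20 Hz.

Your mice, though, are under urethane. Anesthetized cortex is where the convention arose, and the waxing and waning of large slow waves is just what it measures. There is no reason to assume that the wider band suited to waking would help.

Go ahead with 1–5 Hz. The students should expect level and ratio to predict part of the trial-to-trial variation, with the amount differing between animals. Have them fit on 70% of the trials and report variance explained on the rest.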